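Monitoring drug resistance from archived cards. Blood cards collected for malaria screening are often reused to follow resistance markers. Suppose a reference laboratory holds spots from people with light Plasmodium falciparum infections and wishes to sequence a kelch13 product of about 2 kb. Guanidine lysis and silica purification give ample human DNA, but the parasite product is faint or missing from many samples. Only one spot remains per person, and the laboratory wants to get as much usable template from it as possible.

Most workers would first leave the spots in hot buffer overnight and confirm the higher yield with a human gene. That can waste the last spot. Prolonged lysis at 65 °C in guanidine thiocyanate can raise human DNA recovery while making scarce parasite DNA undetectable, even with a short qPCR target. The mechanism is unknown, so general knowledge of DNA stability is a poor guide.

The long kelch13 product benefits from a second hour of lysis, although short 18S targets do not. Two hours is therefore the place to stop.

1. Prepare practice spots at about 2,000 parasites/mL, and establish the procedure on these first.
2. Make a buffer of 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. Leaving out the alcohol or using guanidine hydrochloride can eliminate the parasite signal.
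3. Shake the spots in it for two hours at 65 °C.
4. Proceed directly through silica binding, washing and elution. Spots that cannot be finished that day should stay dry.
5. Process a low-density positive and a blank alongside each set. If the positive fails, missing products are uninterpretable, however plentiful the human DNA.

Any modification should be compared with the short incubation on three or more low-density spots, with duplicate parasite qPCRs. Given efficient amplification, relative recovery is approximately 2^(reference Ct − new Ct). A promising modification must then be confirmed in the kelch13 PCR itself, because a short amplicon may not predict a long one.

Some dropouts should still be expected at a few hundred parasites per millilitre. These timings rest on limited experience with cultured parasites, and the point at which loss begins is uncertain, so a few expendable field spots should be tried before the archive is committed.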